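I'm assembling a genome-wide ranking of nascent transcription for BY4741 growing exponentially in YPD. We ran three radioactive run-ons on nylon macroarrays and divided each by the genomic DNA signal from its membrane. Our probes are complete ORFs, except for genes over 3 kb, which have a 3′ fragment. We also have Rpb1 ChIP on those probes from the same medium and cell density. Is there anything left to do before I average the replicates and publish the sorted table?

Yes. As it stands, your table is likely to favor short genes. DNA-normalized run-on declines with ORF length much more than Pol II occupancy does, and you should treat the excess as an artifact. It runs through each probe class, so aligning the classes at 3 kb will not remove it.

1. Normalize and average the replicates, without dividing by length.
2. Log2-transform run-on and Rpb1 values and standardize each across their shared genes. Note the run-on log2 mean and SD.
3. On each side of 3 kb, fit a lowess curve of z-score against length for each assay, making four curves. Try a 20% span first.
4. At each gene's length, subtract its class's Rpb1 curve from its run-on curve. This gap, d, is what must come out.
5. Sort on 2^[(run-on z − d) × SD + mean].

The result should parallel Rpb1 across lengths, with no added break at 3 kb. This approach trusts ChIP's trend and rests on a single platform, so see whether Spearman correlations with H3K36me3 and independent polymerase data improve.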